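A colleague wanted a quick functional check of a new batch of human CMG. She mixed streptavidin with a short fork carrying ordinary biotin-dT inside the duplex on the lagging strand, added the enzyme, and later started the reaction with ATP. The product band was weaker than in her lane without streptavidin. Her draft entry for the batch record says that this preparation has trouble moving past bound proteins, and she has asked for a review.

Repeat the check in a different order: load CMG onto bare fork with ATPγS, bind the blocking protein, and only then supply ATP with excess free biotin. A protein already sitting on a short fork can halve the product, apparently by obstructing loading, so her gel cannot establish a movement defect. Human CMG may differ, so include both orders and an unblocked lane.

She should also substitute traptavidin, because streptavidin slips off ordinary biotin-dT in duplexes. To verify retention, challenge the bound fork with free biotin under assay conditions, omitting enzyme.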